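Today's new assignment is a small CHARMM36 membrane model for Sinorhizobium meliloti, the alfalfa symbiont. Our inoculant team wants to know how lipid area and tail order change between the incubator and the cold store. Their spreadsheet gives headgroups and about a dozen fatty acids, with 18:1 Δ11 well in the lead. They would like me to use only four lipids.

Making Δ11 my only unsaturated chain is tempting, but without the minor chains the tails could pack too neatly when chilled. I'll substitute 18:1 Δ9, since a bend closer to the center can replace that lost disorder. I must also count saturated chains across the whole spreadsheet and reproduce their share, even if some lipids end up with none. Other groups' experience is uneven, so I'll test area, thickness and trans fraction against the complete mixture at several temperatures, watching for curvature at the cold end.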